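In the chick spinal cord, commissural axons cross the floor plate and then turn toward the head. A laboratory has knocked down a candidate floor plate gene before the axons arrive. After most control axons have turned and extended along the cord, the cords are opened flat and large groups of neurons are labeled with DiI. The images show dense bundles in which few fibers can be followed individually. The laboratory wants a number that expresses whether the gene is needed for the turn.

Start with how the image forms. Suppose N labeled axons reach the turn and M continue. The picture superimposes them all.

Beyond the turn, direction comes from the M continuing axons, and length comes from the longest of them. If M falls substantially while those axons behave normally, neither quantity need change. Angle and distance traveled can therefore miss a stall affecting much of the bundle.

Width, however, tends to increase with axon number. The width at the turn, W1, reflects N, and the width afterward reflects M. Taking the greatest downstream width, W2, prevents one local pinch from counting as a loss. Since larger injections tend to enlarge both widths, dividing gives each bundle its own reference:

**R = W2/W1.**

A partial stall should lower R even when the leading axons look perfect. The procedure follows from this.

1. Use pilot controls to fix the turn's anatomical position, the definition of an edge and the downstream search interval.
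2. On blinded images, measure W1 and W2 perpendicular to the local course of the bundle.
3. Compute R for all well-labeled bundles, including those of full length. Set W2 to zero when axons arrive but none continue. List bundles that never arrive separately.
4. Compare R with matched control embryos, scoring direction, straying and bundling separately. A whole bundle turning tailward could preserve R.
5. For a low R, examine both widths and locate the endings. Tips concentrated at the turn support stalling, whereas dispersed tips call for a later time point to test slow growth.

The weak assumption is constant packing. Spreading at the turn depresses R, and spreading afterward raises it, so R does not equal M/N. The argument also fails for sparse labels or normally branching bundles. Experience with the ratio is confined to one frog choice point, so check that control cords give an unbranched stretch and a stable baseline.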